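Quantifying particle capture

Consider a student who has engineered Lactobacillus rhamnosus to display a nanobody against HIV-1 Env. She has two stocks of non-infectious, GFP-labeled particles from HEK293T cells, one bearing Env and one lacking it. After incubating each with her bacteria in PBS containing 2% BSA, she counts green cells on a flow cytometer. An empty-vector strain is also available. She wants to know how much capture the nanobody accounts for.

She should repeat the binding with 50 mM methyl-α-D-mannopyranoside in the buffer. Env-deleted particles can adhere to lactobacilli more than Env-bearing ones do, exaggerating background. Producer-cell glycoproteins probably attach to bacterial lectins, which albumin cannot block. The competing sugar can reduce this background roughly fivefold while sparing nanobody capture, provided the nanobody does not recognize mannose. Because the evidence is narrow, she should first test both stocks on both strains, with and without sugar. Capture is then the display signal minus the empty-vector signal, both measured with Env-bearing particles in sugar.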